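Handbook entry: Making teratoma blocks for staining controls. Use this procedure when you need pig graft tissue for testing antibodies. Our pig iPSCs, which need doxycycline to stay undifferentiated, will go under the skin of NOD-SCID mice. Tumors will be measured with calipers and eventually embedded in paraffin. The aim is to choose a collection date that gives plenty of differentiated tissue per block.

1. Give 2 mg/mL doxycycline in the drinking water for about seven weeks, because tumors may not establish without it.
2. Switch to plain water and measure daily. Even after this much induction, tumors can start shrinking in about three days and halve within a week. The evidence is anecdotal, from one line, so these measurements are your check on ours.
3. Keep the following week free for collection, because the customary months of maturation could cost you the tissue.
4. Leave steady or growing tumors to mature, and fix shrinking ones within about a week of the switch.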